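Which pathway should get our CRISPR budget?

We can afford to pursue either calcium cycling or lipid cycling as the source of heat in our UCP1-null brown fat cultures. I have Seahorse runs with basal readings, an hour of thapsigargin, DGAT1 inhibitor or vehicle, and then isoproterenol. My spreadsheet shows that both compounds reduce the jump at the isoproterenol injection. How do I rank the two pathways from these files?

Most people would rank the compounds by how much they shrink that jump. This could send your money to the wrong pathway, because thapsigargin can lift respiration beforehand and leave the final height untouched. The entire lift then gets scored as inhibition. Subtracting drug-only wells has the same flaw.

Go back to the traces and extract the rates before compound (B), just before isoproterenol (D), and at the peak (P). Inspect D − B, then score each compound using group means:

Sensitive fraction = 1 − (P − B)compound / (P − B)vehicle.

Favor a pathway only if its inhibitor lowers P − B without harming the cells. A smaller P − D alone does not justify the investment.

In cultured mouse cells of this type, expect roughly half the response to be sensitive to DGAT1 inhibition and almost none to thapsigargin. That expectation rests on limited evidence. Before dropping calcium cycling, verify with FCCP that the peak has headroom, and try 20 μM BAPTA-AM and a SERCA2 knockdown.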